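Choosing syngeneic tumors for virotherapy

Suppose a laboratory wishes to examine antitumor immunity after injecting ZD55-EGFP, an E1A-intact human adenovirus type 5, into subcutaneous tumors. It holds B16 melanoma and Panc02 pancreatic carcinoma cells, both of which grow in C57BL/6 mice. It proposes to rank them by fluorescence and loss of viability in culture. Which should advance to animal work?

Culture rankings cannot settle this choice. B16 remains essentially nonfluorescent and unharmed at 1,000 PFU per cell, yet expresses the early viral protein E1A and raises surface MHC I and CD80. Its injected subcutaneous tumors show a strong response that depends on CD8 T cells. Infection may stall early, or it may reach few tumor cells while activity in host cells drives the response. In either case, B16 advances without rescreening.

The same behavior cannot be assumed for Panc02, which should receive a small efficacy pilot. Establish tumors of about 80 mm³ in immunocompetent mice, inject 7.5 × 10^8 PFU in 50 μL into each tumor daily for five days, and compare growth with a vehicle group. The pilot costs animals and has not been evaluated against other selection methods, but it measures the response of interest. An E1A blot can reveal entry that fluorescence misses, although neither E1A nor the surface markers are established predictors of efficacy.

Advance Panc02 if its tumors respond, however dark its cultures remain.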